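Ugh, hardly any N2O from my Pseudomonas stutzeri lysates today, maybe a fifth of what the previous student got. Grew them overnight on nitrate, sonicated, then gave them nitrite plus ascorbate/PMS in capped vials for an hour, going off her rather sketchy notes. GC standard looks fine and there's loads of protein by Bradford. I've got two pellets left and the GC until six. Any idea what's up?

My first bet is oxygen, if those vials were capped without being flushed. Ascorbate/PMS reacts with air, wasting reductant and making peroxide, and oxygen also removes NO before it becomes N2O. Use degassed buffer and butyl stoppers, and flush with nitrogen or helium for five to ten minutes with a vent needle.

Next, did you spin after sonicating? NO reductase is in the membranes, so a hard spin can remove it while leaving plenty of protein. Use uncleared lysate, or spin for just five minutes at 5,000 g. She may also have added acetylene to stop N2O being reduced to N2, an easy step to leave out of notes. Finally, a well-aerated culture makes little of these enzymes even with nitrate present.

Thaw just one pellet and sonicate in short bursts on ice. Use her concentrations if you have them, or try 1 mL at pH 7 with about 1 mg protein, 10 mM fresh neutralised ascorbate and 0.1 mM fresh PMS, wrapped in foil. Set up duplicates of today's method, flushed vials, and flushed vials with 10% acetylene in the headspace, plus a boiled lysate blank. Include a flushed vial of this morning's lysate too. Start with 1 mM nitrite, mix gently at 30 °C, and sample at 15, 30 and 60 minutes, or just 30 if the GC is slow. Allow about three hours.

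If flushing restores the yield, it was oxygen. If acetylene is needed, the N2O was being consumed. If only the new, uncleared lysate works, the first preparation lost its membranes or overheated.

If everything stays low and a Griess test shows little nitrite used, suspect the cells and save the last pellet. Start a culture tonight with 10 to 20 mM nitrate in a stoppered, flushed bottle, leaving headspace for the gas, and harvest while it is still growing and bubbling. Message her now about aeration, acetylene and vial size, since a larger headspace alone lowers the ppm reading.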